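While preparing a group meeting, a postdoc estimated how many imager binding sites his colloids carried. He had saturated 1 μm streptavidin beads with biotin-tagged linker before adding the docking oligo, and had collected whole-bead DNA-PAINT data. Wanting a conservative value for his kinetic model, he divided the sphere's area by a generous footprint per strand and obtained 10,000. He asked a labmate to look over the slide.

Even this cautious figure is probably too high, because room for a strand does not guarantee access for an imager. He should anticipate hundreds of sites, some thousand times below nominal loading, although only one bead product underlies that expectation. His movies can settle it. He should group consecutive localizations into single visits and total them over each bead. Simulating his concentration, duration and imager kinetics for different site numbers then reveals which number yields that total. As a check, it should approximate visits divided by k_on × concentration × duration. His model should retain that on-rate.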